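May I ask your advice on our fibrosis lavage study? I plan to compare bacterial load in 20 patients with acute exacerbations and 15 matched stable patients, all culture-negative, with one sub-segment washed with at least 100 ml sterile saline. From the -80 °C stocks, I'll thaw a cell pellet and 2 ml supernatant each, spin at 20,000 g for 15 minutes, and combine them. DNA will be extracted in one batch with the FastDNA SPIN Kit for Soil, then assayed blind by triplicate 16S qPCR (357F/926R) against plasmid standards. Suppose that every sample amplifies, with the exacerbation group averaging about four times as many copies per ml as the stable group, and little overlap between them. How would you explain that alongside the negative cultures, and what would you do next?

Let's start with what each assay sees. Routine culture reports organisms that grow under a few conditions above a threshold, often disregarding oral flora. Our qPCR also counts anaerobes, fastidious organisms and dead or antibiotic-damaged cells. Lungs are not sterile, so we can readily have amplification with negative cultures.

Now we add reagent contamination. Soil kits and saline can carry bacterial DNA, so amplification in every sample proves little by itself. But with one extraction batch, we should add about the same background to both groups. If the stable group reads 1 and the exacerbation group 4, a background of 0.5 makes the true ratio 7. Shared contamination shrinks the difference. To create it, we would need a source that follows the patient group, such as different saline lots or bronchoscopy routes, which we can check in the records.

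Next we look at the denominator. A pellet may represent much more lavage than the 2 ml of supernatant, and fluid return varies between patients. We should therefore calculate copies using the volume that each pellet came from. To explain the result, though, pellet input or dilution would have to differ consistently by about fourfold. With a common lavage protocol, we would expect mostly scatter and perhaps a modest shift.

Our likeliest reading is that exacerbation lavage really contains more bacterial DNA, from organisms that routine culture misses or does not report. That does not establish live infection or cause, since aspiration or impaired clearance could accompany an exacerbation. We should include extraction blanks in the batch, plus saline and scope rinses where available, and record antibiotics and intubation. Then we sequence the 16S amplicons alongside those controls, to see whether the excess is one dominant organism or mixed oral flora, and seek paired stable and exacerbation samples to establish timing.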